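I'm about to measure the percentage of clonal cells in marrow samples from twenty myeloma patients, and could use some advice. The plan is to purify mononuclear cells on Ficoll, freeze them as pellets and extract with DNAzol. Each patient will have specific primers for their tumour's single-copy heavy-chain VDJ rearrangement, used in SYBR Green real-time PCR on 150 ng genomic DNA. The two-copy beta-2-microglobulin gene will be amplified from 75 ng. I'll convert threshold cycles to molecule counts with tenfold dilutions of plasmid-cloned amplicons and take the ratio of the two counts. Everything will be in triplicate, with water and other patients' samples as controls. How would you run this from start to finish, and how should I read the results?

Your VDJ/B2M ratio, multiplied by 100, estimates the percentage of clonal mononuclear cells. Doubling the VDJ input offsets B2M's two copies, so no further correction is needed. Each reaction represents roughly 23,000 cell equivalents for VDJ, and 2,300 VDJ copies against 23,000 B2M copies means 10%.

Extract the pellets, dissolve the DNA thoroughly, and take both inputs from one stock. Run triplicates alongside both standard curves, using linearised plasmids. Look for efficiencies around 90–110%, single melting peaks, and no specific VDJ product in water or other patients' DNA. Treat counts below about ten copies as detectable but imprecise.

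Could genomic DNA amplify differently from plasmid? It can, but both targets come from the same extract and are read against the same kind of standard, so shared effects largely cancel. Serious distortion would require one target to be affected much more than the other, which is unlikely with short, efficient amplicons. Any remainder should be small beside the differences between patients.

Your plan holds, so report the ratio as the estimated clonal percentage of marrow mononuclear cells.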